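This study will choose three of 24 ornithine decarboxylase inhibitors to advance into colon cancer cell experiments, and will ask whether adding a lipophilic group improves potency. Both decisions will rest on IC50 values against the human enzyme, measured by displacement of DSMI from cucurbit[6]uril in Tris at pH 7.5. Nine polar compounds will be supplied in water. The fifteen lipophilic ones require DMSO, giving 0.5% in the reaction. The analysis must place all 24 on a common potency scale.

Each IC50 derives from the fluorescence lost when enzymatic product displaces the dye. DMSO also dims the complex, and 0.5% removes most of the measurable range regardless of vehicle matching. One-well measurements would therefore be least reliable for precisely the lipophilic compounds under evaluation.

Reaction and detection will be separated. Enzyme (99 µL, 178 ng/mL) will be preincubated with 1 µL of stock for 15 minutes at 37 °C before receiving 100 µL of 200 µM ornithine. Timed 2 µL aliquots will enter 198 µL of reporter (0.66 µM host, 4 µM DSMI), leaving 0.005% DMSO, and will be read after more than 10 minutes in darkness.

Because IC50 values can shift between formats, the nine aqueous compounds will follow this procedure too, with solvent matched. No one-well values will be pooled with them.

Plates will be accepted when product is detectable and Z = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| exceeds 0.5 for uninhibited and enzyme-free controls. Only curves from accepted plates will determine the effect of lipophilicity and the three compounds advanced.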